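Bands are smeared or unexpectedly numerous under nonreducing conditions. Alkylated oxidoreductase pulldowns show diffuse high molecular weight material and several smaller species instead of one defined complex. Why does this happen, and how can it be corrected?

The likeliest cause is incomplete thiol blocking, which lets disulfides shuffle during lysis or heating. Some complexity may also be real, since an oxidoreductase, especially a trapping mutant, captures many partners.

First run the sample with and without DTT, beside a pulldown of enzyme lacking its active site cysteines, and blot for the enzyme. Collapse to one band on reduction shows that the extra species are disulfide linked. If they also appear in the mutant, suspect scrambling. Quench cells with cold 10% TCA, wash the pellet with acetone and dissolve it in buffered SDS with 20 to 50 mM fresh NEM at pH 6.8. Dilute to 0.1% SDS with Triton buffer before the pulldown.

Bands that survive this treatment and require the active site are probably real substrates. Resolve them on a nonreducing/reducing diagonal gel, or blot for the partner you want.

A smear that survives reduction suggests aggregation or glycosylation. Load less and heat at 70 °C instead of boiling, or try PNGase F for secretory proteins. Bands smaller than the enzyme that persist after reduction suggest proteolysis, so work cold with inhibitors, whereas closely spaced monomer bands that merge are usually redox forms.

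Include a mock pulldown without lysate too, because shed antibody gives several nonreducing bands. Crosslinked beads or peptide elution will minimize these.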